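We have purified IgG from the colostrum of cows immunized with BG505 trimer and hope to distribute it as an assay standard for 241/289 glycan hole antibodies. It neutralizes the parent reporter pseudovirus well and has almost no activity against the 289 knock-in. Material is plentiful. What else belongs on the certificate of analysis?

The certificate needs evidence of specificity, since C3/V4 antibodies can produce that same result. Assay individual 241, 289 and 465 knock-ins together with C3/V4 mutants. Treat a more than doubled IC50 as impairment.

Certify hole activity if 241 impairs neutralization, C3/V4 changes mostly spare it, and footprinting excludes fusion-peptide antibodies. Impairment at 357–360 or 396 could reflect either C3 epitope. Favor C3/V4 when glycans 339/392 are also required and 241 is tolerated. Favor C3/465 when 465 is the only damaging knock-in, noting that this separation is unvalidated.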